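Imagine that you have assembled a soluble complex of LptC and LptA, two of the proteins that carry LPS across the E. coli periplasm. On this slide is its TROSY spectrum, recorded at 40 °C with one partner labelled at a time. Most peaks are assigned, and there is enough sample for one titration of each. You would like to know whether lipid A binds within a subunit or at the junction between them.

Choose smooth LPS, with its full O-antigen, as your titrant. That may sound odd when the proteins recognise the other end of the molecule, but the sugar chain helps spread the lipid through water. Take the smaller rough version and you may spend both samples on unchanged spectra, because too little ligand is within reach. Detergent is no guarantee against that.

Add purified material in matching buffer, leaving detergent out, and make 0.1 mg/mL your opening dose. Each time, ask what fraction of every peak's original intensity remains. For certain proteins, a few tenths of a milligram per millilitre erases a domain's signals, most likely through micelle binding, and you cannot read a site from that.

If your peaks persist, carry on to roughly 0.8 mg/mL. The shifts will probably be tiny and still growing. Combine them as √(ΔδH² + (0.14ΔδN)²), and highlight those exceeding two standard deviations on the whole complex. Experience here extends to just one laboratory-purified serotype, so believe your map only if the highlights gather in one place.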